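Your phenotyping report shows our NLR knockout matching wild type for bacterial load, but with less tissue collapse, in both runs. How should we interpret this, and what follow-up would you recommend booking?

The likeliest reading is that this NLR contributes to cell death but isn't needed to restrict growth under these conditions. The two can be uncoupled, and another receptor may be maintaining resistance. If the strain was virulent, reduced damage at equal load would instead suggest tolerance. Collapse could also simply be delayed, or a high inoculum could be masking a small growth difference.

I'd book these in order:

1. Start with an ion leakage time course, which separates delayed death from reduced death. For avirulent Pseudomonas, infiltrate at OD600 0.1 and read every two hours to about 12 hours, then at 24. Include mock and empty vector controls to test effector dependence.
2. Run a low-dose growth assay alongside it, at OD600 0.0002, sampling on days 0 and 3. Use six to eight plants per genotype and a susceptible control, over three independent runs. Higher counts in the knockout would reveal a masked resistance defect. For a TIR-type NLR in Arabidopsis Col-0, backup resistance, partly from SNC1, can hide a defect at 22°C but fail at 24°C. This applies mainly to RPS4 and may not hold in every lab, so compare both temperatures, checking that wild type stays resistant.
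3. Confirm the phenotype with a second allele or complemented line, since a background mutation would also repeat across runs.

If you can only book one, choose ion leakage and include the second allele. Trypan blue staining is a reasonable fallback, though less quantitative. For now, report it as "reduced tissue collapse with no detectable change in bacterial load," giving the temperature and accession.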